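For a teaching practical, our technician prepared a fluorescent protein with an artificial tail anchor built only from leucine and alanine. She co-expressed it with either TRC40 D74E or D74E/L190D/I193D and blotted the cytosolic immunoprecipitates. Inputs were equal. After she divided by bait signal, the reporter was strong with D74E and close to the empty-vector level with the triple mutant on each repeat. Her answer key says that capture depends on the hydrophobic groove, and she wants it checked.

Her answer is sound. Treating the aspartate mutant as a dead groove causes trouble with clients such as golgins that carry a central transmembrane histidine. They can stay bound, and the opposite-charge mutant is then needed before anyone calls them groove-independent. An anchor of leucine and alanine has no such residue, and there is no retained binding here to explain. She has already controlled for input, background and bait recovery, so the loss supports ordinary groove binding. The practical can use these constructs and the key as written.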